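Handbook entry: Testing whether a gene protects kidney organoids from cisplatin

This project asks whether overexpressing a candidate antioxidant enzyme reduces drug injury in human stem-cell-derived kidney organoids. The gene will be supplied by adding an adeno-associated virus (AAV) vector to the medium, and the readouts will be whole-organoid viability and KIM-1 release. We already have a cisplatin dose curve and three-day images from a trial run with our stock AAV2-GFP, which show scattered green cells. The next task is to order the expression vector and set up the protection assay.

Choose the capsid before ordering, with AAV6 as the first candidate. If only scattered cells receive the gene, injury in the rest will dominate both readouts, and a protective enzyme could appear useless.

1. Compare AAV6 with AAV2 using one GFP cassette, in organoids and renal epithelial monolayers, with untransduced controls. AAV9 is optional. AAV6 can reach nearly all monolayer cells where AAV2 reaches few. Poor labelling in a flat culture also tells you that shrinking the organoids is unlikely to solve the problem.
2. Count a spare monolayer well and dissociated sibling organoids so that doses are comparable. Begin at 100,000 vector genomes (vg) per cell. Volume in mL equals cells × vg per cell ÷ titre in vg/mL.
3. Pipette vector straight into the medium. Hold mature organoids intact and suspended, one per well in a low-adhesion 96-well plate, so that each receives a known dose.
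4. Image at 72 hours, then dissociate and run flow cytometry. Report the GFP-positive share of live single cells, gated against untransduced controls, because brightness alone does not give coverage.
5. Section other organoids or collect confocal stacks, since surface signal can mask an empty core. Co-stain with LTL for proximal tubules and PODXL for podocytes. Tubular coverage matters most for this assay. Support for AAV6 in organoids is limited and image-based, so verify it in our line.
6. Repeat with the enzyme vector and confirm expression. Adopt the lowest dose that gives adequate coverage while leaving viability and KIM-1 at baseline, because vector injury would confound drug injury. If the design later requires complex or split cargo, expect much lower efficiency and track function over several weeks.
7. Only then add cisplatin, comparing against a control vector with the same capsid and dose. A lack of protection is interpretable only if the vulnerable cells expressed the enzyme.

Any follow-up in animals or other tissues needs its own capsid screen.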